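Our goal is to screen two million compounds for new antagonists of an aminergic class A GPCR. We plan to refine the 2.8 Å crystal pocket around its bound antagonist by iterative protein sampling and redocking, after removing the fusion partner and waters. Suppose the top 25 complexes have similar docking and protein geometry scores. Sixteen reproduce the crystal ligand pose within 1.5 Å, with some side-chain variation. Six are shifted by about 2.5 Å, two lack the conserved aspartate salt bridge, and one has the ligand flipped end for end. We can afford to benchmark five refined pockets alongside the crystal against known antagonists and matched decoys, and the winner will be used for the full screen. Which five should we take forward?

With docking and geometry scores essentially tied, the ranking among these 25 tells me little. Agreement with the crystal pose is the obvious substitute, but does it measure what I need? It shows that a model accommodates one molecule correctly. The screen asks whether that model, with the molecule removed, ranks many different antagonists above decoys.

Those properties could come apart. Refinement moulds the protein around its ligand, so a faithful complex may become specialised for one scaffold. A displaced or reversed ligand leaves a different cavity, which could be useless or could fit a larger family of antagonists. I cannot work out which from RMSD or from one missing contact. Only docking the known antagonists will show it, and that favours covering all four binding modes, however few members each has. Sixteen similar outcomes tell me where sampling tends to settle with this ligand, and little about other ligands.

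I would choose one near-native complex, one shifted complex, one without the aspartate salt bridge and the single flipped complex. The fifth place goes to whichever remaining model differs most from these in its interaction fingerprint. All five go against the crystal, and I would check whether any gain rests on just one chemotype. I am confident in keeping the selection broad, though the crystal could still win.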